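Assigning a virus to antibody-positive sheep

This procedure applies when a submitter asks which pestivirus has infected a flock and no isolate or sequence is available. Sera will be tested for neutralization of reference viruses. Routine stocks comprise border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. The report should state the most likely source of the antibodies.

A quick report based on the routine stocks can label a CSFV-related infection as BDV. Sheep infected with the Italian ovine pestivirus usually neutralize genotype 1 CSFV, such as Alfort/187, at titers in the tens, generally below their BDV titers. Against genotype 2, titers in the thousands are typical. These expectations apply to pregnant ewes about six weeks into experimental infection with a single isolate, tested with subgenotype 2.3, and are not established for long-standing or mixed infections.

1. Set up genotype 2 CSFV (Catalonia01 or Diepholz) with the routine stocks for every submission, adding the ovine virus when available. This is the essential step. Never make it conditional on a high genotype 1 titer, which the affected sheep typically lack. Handle live CSFV only in an authorized laboratory.

2. Obtain a separate endpoint for each strain, because truncated dilutions or a combined CSFV figure can conceal the gap.

3. Report a suspected CSFV-related infection when genotype 2 or the ovine virus is neutralized far better than BDV and BVDV. Be no more specific, because antibodies to the ovine virus can neutralize genotype 2 as well as that virus, or better.

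4. Refer these cases to the veterinary authority, since CSFV must be excluded. Request placentas or fetal tissues for an RT-qPCR specific to the ovine virus, which identifies it. A CSFV RT-qPCR on those tissues and a CSFV E2 antibody ELISA on serum also turn positive with the ovine virus, so they cannot settle its identity.

5. To audit past BDV reports, titrate several archived sera against genotype 2 and BDV at matched doses. Include serum from a sequence-confirmed BDV infection, because these genotype 2 strains might simply be easy for any pestivirus antiserum to neutralize. A distinct genotype 2 preference confined to the archived sera suggests mistyping.

Return for further testing any draft that names BDV merely because it beats genotype 1.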